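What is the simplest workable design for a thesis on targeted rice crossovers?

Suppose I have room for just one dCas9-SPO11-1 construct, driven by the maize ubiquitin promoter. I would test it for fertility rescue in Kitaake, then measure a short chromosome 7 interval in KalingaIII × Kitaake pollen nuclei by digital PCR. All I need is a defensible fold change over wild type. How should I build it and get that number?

Most people would clone the cDNA and divide the two raw recombinant frequencies. But with this promoter, the cDNA fusion leaves Kitaake spo11-1-1 sterile, whereas the genomic fusion rescues it. Short-interval typing can also produce as many false recombinants as true ones, flattening your ratio.

Both outcomes vary by lab, so confirm rescue and measure background yourself. Make your one construct genomic, and run mixed parental pollen beside the hybrids every time. Subtract its recombinant frequency from each hybrid's, then divide the corrected test value by the corrected wild-type value.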